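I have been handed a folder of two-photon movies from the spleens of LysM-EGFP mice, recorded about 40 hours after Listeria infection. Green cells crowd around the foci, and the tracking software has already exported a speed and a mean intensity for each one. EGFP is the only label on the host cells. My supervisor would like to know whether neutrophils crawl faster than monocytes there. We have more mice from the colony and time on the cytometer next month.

My first thought is to call the bright tracks neutrophils and the intermediate ones monocytes, as I would in a healthy spleen. But these are established foci, where I should expect the two types to have largely overlapping brightness. Splitting the tracks would give me two mixtures, perhaps differing mainly in imaging depth. The evidence for convergence is narrow and gives no exact onset, so I need a check at our time point.

First, I will run uninfected and infected reporter spleens on the cytometer at identical settings, matching the dose and 40-hour timing of the movies.

Second, I will identify the cells without looking at EGFP. This matters most, because gates drawn on green would manufacture a separation. Among CD11b-positive cells, my neutrophils will be Ly6G-positive and Ly6C-intermediate, and my inflammatory monocytes Ly6G-negative and Ly6C-high.

Third, for each mouse I will divide neutrophil median EGFP by monocyte median EGFP. I expect severalfold at rest and near one after infection. I will also bin both histograms identically, scale each to sum to one and add the smaller value from every bin. For equally common populations, half that overlap is the lowest error any brightness rule can achieve, so complete overlap means a coin toss.

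Fourth, I will confirm that the uninfected controls separate and that the antibodies still resolve both infected populations. If so, merged peaks probably reflect biology. Comparing each population with its own baseline will tell me whether monocytes brightened, inflating a brightness-based neutrophil count, or neutrophils dimmed, shrinking it.

Finally, if overlap is substantial, I will report the existing tracks together as myelomonocytic cells. Comparing subset speeds will then take new movies with another label, or a depletion whose selectivity I have verified by surface staining. I should warn my supervisor today that this folder alone probably cannot answer the question.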